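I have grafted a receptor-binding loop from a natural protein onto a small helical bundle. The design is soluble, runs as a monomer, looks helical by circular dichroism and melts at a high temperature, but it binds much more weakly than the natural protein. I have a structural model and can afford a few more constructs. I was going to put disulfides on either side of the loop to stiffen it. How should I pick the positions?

Give one construct to a disulfide that lies entirely in the scaffold and joins the far ends of the two helices carrying the loop. It can improve affinity more than tenfold and beat the sites you have in mind.

Your measurements show folding, but a folded bundle can have splayed helices. Roughly, apparent KD = intrinsic KD / f, where f is the fraction shaped correctly for binding. Helices are stiff, so fastening their distant ends may reposition the loop and raise f.

1. Mutate the contacts your graft lacks in the natural protein, and take that affinity as your goal.
2. Search the entire model for interhelical pairs with Cβ atoms 3.5–4.5 Å apart and χ3 near ±90°, sparing receptor contacts and loop-shaping residues.
3. Make the distant pair, a junction pair and a pair linking the loop to another helix.
4. Titrate all three beside the parent, reject covalent dimers, and choose by KD and off-rate.

Evidence for distant sites is limited, so let your own comparison pick the winner.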